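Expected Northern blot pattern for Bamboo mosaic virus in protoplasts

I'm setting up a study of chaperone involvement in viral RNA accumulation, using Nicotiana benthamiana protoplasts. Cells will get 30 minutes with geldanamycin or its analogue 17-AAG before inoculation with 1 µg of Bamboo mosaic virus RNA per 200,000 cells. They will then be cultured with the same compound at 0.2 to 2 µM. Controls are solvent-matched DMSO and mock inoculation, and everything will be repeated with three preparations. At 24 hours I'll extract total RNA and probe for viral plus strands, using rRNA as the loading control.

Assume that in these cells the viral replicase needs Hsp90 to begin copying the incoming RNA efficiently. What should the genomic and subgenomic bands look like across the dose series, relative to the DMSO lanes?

Following the RNA from inoculum to blot, the incoming genome is first translated to make replicase, then copied into minus strands. These template both new genomes and the subgenomic RNAs. Slowing that first copying step therefore reduces all the plus-strand products.

Some inoculum never replicates and could be recovered alongside the progeny. To mask inhibition, it would have to rival the newly made RNA, but most should be degraded by 24 hours, while this virus amplifies strongly. At most, I would expect a faint genomic background. Packaged progeny are released during total RNA extraction, so they remain counted.

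The other concern is that Hsp90 inhibitors could damage the protoplasts enough to suppress any virus. That would require substantial loss of cell function, which is unlikely at 0.2 to 2 µM over one day. Extensive death would also show as poor RNA yield or degraded rRNA. Subtler stress would not, so a viability stain is useful support, but it does not change the prediction.

You should see the roughly 6.4 kb genomic band and the roughly 2.0 and 1.0 kb subgenomic bands strongest in the DMSO lanes, fading together as either inhibitor increases. Their positions should stay the same, and the weaker 2.0 kb band may drop below detection first. At 2 µM the signal should be clearly reduced, although the exact extent and the two compounds' relative potency need measuring. Mock lanes should have no viral bands, and rRNA should remain even.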